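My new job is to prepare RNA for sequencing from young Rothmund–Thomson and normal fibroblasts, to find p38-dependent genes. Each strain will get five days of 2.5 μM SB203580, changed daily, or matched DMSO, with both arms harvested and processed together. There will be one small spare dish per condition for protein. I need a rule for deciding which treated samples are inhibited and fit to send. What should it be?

Batch effects come to mind first, but the arms are handled together, so those shouldn't masquerade as treatment. What needs thought is applying a single pass mark to different genetic backgrounds. If I choose a marker that other enzymes also feed, it may measure my target in some cells and something else in the rest, and the rule will then reject samples by background.

My reflex would be phospho-HSP27 (Ser82), which is just such a shared site, reached from p38 through MK2. SB203580 lowers it in normal fibroblasts, but it can stay put in Rothmund–Thomson cells whose p38 is blocked. There is no explanation, and too little evidence to say which patient strains will do it. I might pass every control and throw away the very samples the project is about.

So the spare dishes go to total MK2, one step from p38. I'll harvest them while cycling, run the gel long enough to split the bands at 45–50 kDa, and avoid actin and tubulin as loading controls because they run too close. A pair passes when the DMSO lane has a doublet and the drug lane keeps the lower band but loses the upper, activated one. If DMSO gives no doublet, I'll mark the pair inconclusive.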